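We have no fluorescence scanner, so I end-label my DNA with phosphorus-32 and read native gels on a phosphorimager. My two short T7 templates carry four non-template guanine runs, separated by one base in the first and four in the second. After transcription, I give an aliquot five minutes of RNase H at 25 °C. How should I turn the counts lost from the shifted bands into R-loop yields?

Use the undigested lane: R-loop % = 100 × counts in both R-loop bands / total lane counts. Whatever the label, a G-quadruplex in the displaced strand can make R-loops partly resist mild digestion, so lost counts would probably shortchange your one-base spacers most.

Verify the bands first. Both should vanish when ITP plus GMP replaces GTP, and only the slower with 7-deaza-GTP plus GMP. Both should run well above untranscribed DNA folded into a quadruplex. Since laboratories disagree about this resistance, follow your own digestion over time at 25 and 37 °C.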